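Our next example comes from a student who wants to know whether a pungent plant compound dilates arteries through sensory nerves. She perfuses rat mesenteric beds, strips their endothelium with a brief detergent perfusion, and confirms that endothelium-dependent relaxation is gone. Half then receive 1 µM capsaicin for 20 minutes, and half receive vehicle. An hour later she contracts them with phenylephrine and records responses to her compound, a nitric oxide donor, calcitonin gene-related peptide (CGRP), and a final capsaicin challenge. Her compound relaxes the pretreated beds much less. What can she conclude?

Before answering, ask what else capsaicin could have taken away. In an intact rat mesentery, the CGRP it releases can shut down most stimulated endothelial nitric oxide production within an hour. Prostanoids fill the gap, so acetylcholine still works, and a compound that merely needs endothelial nitric oxide can look neural. That evidence comes from one laboratory, but with intact vessels you would want to test the nitric oxide response separately.

Now look at her preparation. She removed the endothelium from both groups before treatment. Neither group had any endothelial nitric oxide to lose, so its loss cannot explain the difference. She can use the ordinary analysis, which has five steps.

First, check desensitization. The final capsaicin challenge should dilate the vehicle beds and do little in the pretreated ones.

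Second, check that phenylephrine produced similar tone in both groups, since starting tone affects how much relaxation you see.

Third, compare the responses to the donor and to applied CGRP. If those are preserved, the smooth muscle can still relax and can still respond to the sensory transmitter.

Fourth, calculate percentage relaxation for every bed. Divide the pressure fall caused by the compound by the pressure rise caused by phenylephrine, and multiply by one hundred.

Fifth, subtract the capsaicin group's mean from the vehicle group's mean, and give a confidence interval, counting each rat once.

If the checks pass and the difference is clear, she should conclude that sensory nerves contribute to the compound's action in these denuded beds. She has no reason to spend more animals isolating an endothelial response that she has already removed.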